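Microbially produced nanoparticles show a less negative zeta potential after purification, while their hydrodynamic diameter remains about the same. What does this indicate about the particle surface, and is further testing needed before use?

Most likely, purification removed some loosely bound, negatively charged material, such as proteins, polysaccharides or cell debris, without causing aggregation. Losing a thin layer can change the charge appreciably while barely affecting the hydrodynamic diameter. Zeta potential alone cannot prove this, though, because lower pH, higher ionic strength or adsorbed cations can produce the same shift.

A little further testing is worthwhile, in this order:

- Measure crude and purified particles in triplicate at matched concentration and pH in the same medium, such as 10 mM NaCl, and confirm that conductivity is similar. If the difference disappears, the medium was responsible. Pure water is a poor choice because it absorbs carbon dioxide and drifts toward pH 5.5.
- Follow size and polydispersity in the medium you will actually use, immediately, at 24 hours and over the intended storage period. An unchanged diameter today does not rule out slow aggregation.
- If the coating matters to your application, compare FTIR spectra or protein and carbohydrate content per mass of particles, and run one relevant activity test.

A magnitude around 30 mV or more usually suggests good electrostatic stability, while values below about 20 mV deserve closer attention. These are rough guides, since biological coatings often provide steric stability at quite low charge. A shift of only a few millivolts may simply be measurement variation.

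If size and performance hold, use the particles and adopt the purified value as your baseline. If they aggregate, try fewer washes, gentler spins or storage in dilute buffer near neutral pH. For cell or animal work, also check sterility, endotoxin and cytotoxicity on the purified batch.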